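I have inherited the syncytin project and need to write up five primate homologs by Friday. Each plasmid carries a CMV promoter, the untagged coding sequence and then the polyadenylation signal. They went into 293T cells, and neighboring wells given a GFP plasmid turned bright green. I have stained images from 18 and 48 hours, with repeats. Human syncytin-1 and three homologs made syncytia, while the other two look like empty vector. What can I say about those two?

First I should read the plasmid maps, because a negative depends on how the protein was expressed. I would hesitate if an IRES-GFP followed the coding sequence. That arrangement can leave a weak fusogen looking inactive in perfectly green cells, and I would have to retest the ORF by itself. A tag would give me a similar worry.

Here each transcript encodes one unmodified protein, and the green came from another plasmid in other wells. These are already the constructs I would trust, so I have nothing to reclone.

The controls are in order too. Transfection worked, syncytin-1 shows that these cells can fuse, and the late images gave slower proteins time to act. I will go ahead and score the images I have, grading the three positives by syncytium frequency and size.

For the remaining pair I will write, "No fusion was detected in 293T cells through 48 hours." That claim is limited to our conditions. If we later want an explanation, I will begin with protein expression and delivery to the cell surface.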